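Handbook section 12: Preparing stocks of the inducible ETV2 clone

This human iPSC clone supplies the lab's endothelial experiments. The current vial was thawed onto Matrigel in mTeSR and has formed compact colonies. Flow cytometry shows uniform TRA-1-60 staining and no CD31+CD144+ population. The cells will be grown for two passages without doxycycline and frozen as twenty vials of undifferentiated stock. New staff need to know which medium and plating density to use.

The usual approach is to plate sparsely and feed a rich, insulin-containing medium, and its flaw appears when those habits continue into ETV2-only induction. Purity then suffers, mildly in mTeSR and severely in Advanced DMEM/F12, so induction uses nearly confluent cells in plain, insulin-free DMEM/F12. These stock cultures receive no doxycycline and must remain pluripotent. There is no conversion to hinder, so routine culture is correct.

1. Feed complete mTeSR daily. Its insulin and growth factors support self-renewal, whereas plain DMEM/F12 would lose cells.
2. Split onto Matrigel at the clone's normal ratio. Colonies need room to grow, and the dense seeding used for induction would crowd them.
3. Passage at about 70–80% confluence, because overgrowth encourages spontaneous differentiation.
4. Keep doxycycline-containing bottles separate, since accidental exposure would switch on ETV2.
5. Check morphology, pluripotency markers and mycoplasma status before freezing, because later experiments inherit any fault in the bank.
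6. Freeze by the standard procedure and test-thaw one vial to confirm recovery.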